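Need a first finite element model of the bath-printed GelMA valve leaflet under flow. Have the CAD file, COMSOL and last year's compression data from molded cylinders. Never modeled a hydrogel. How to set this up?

Start with a solid-only model of the leaflet under uniform pressure, and add flow once that works. It will give you useful deflections and strains with far less convergence trouble than full fluid-structure interaction.

Don't use the molded modulus directly. GelMA printed in a gelatin microparticle bath can be over ten times softer even at full infill, probably because trapped particles melt out and leave pores. For that bath, divide by 15 to 20 as an order-of-magnitude placeholder. The factor may not hold for your ink and should not be assumed for other baths, so test printed samples from about three batches at 37 °C as soon as you can.

Treat the GelMA as nearly incompressible neo-Hookean, which needs the Nonlinear Structural Materials Module. Fit your compression curves, or take Young's modulus from the initial 10% or so of strain and divide by three for the shear modulus, applying the reduction above to molded data. Use a density of about 1,000 kg/m³, a bulk modulus 100 to 1,000 times the shear modulus, and the mixed pressure formulation to prevent locking. Without that module, linear elasticity with a Poisson's ratio of 0.49 and geometric nonlinearity is a reasonable first pass. Leave out poroelasticity, since little water moves within a beat.

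Your biggest uncertainty is the material data. Leaflets also bend and stretch, so run at a quarter, half, one and two times your printed estimate, with the molded value as an upper bound. Also correct the CAD to a printed leaflet's swollen thickness, because bending stiffness scales with its cube.

Fix the attachment edge, use symmetry where possible, and mesh with two or three quadratic elements through the thickness. Apply pressure as a follower load in a stationary study, ramping from about 0.1 Pa toward your rig's pressure difference with an auxiliary sweep. Add contact if leaflets meet, and switch to a time-dependent study if the leaflet snaps through. Refine until deflection changes by under 5%, and ignore stress spikes at sharp clamped corners.

For flow, try a fully coupled 2D model with a moving mesh first, using your fluid's viscosity (about 0.7 mPa·s for saline at 37 °C). Ramp the inlet smoothly and leave a small gap at closure so the mesh cannot collapse.

Before trusting the numbers, film a printed leaflet in your working fluid at 37 °C under several known pressures. Tune the modulus at one and check that it predicts the others.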